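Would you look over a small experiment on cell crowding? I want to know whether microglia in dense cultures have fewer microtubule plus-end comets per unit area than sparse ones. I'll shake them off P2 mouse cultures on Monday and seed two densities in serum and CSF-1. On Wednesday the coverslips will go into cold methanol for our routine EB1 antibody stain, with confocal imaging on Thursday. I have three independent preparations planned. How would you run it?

Fix and stain for EB1 on Wednesday, just as you propose. The cells' own EB1 marks the ends that were growing at fixation, which gives you the count you want.

Planning goes astray with these cultures when someone needs a live reporter and assumes that the only choices are mRNA or a specialized capsid with a 5-7 day wait. For that job, single-stranded AAV-DJ gives trackable comets in two days, with a first-run check because results vary between labs. Your antibody detects a protein that is already present in fixed cells, so neither vector uptake nor expression speed enters into your experiment.

Process the sparse and dense coverslips together through your usual methanol fixation and staining. On Thursday, acquire stacks with the same settings for both groups. Outline individual cells, count their EB1 comets with one detection threshold, and divide each count by cell area. Average those values for each density within each preparation, and report the three paired differences between dense and sparse cultures.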